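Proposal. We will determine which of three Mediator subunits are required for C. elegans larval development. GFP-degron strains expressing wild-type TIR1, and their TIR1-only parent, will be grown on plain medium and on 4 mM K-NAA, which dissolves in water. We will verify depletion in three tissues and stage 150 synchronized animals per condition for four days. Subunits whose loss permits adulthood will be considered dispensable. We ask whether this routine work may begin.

Review. Many readers will worry that so much auxin is toxic, but the treated parent would expose that.

My concern is that absence of a phenotype will be accepted after only one means of provoking it. Controls for side effects protect a positive finding, but can't show that a treatment was sufficient. Nor can imaging, which samples some cells and misses low levels. A necessary subunit could therefore pass every check here and be labelled dispensable.

In this system, a target that never arrests on K-NAA can arrest most larvae on IAA, despite prompt GFP loss on both. The evidence covers few proteins and the cause is unknown. Simply switching would not solve it, because K-NAA is sometimes the more severe.

Before starting, add 4 mM IAA and a matched ethanol control (1% with a 400 mM stock) for all four strains, and inspect adult gonads. Count reproducible arrest on either auxin, with healthy controls, as a requirement. Replace "dispensable" with "no requirement detected", and reserve it for subunits showing depletion and normal development on both.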